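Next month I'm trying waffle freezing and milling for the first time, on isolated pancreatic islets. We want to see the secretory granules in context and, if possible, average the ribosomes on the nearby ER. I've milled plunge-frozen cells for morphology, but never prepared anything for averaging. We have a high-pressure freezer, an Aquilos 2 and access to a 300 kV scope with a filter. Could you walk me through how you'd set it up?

Your main obstacle is size, since islets are typically 100 to 200 µm across and a waffle is only about 20 to 50 µm thick. I'd use the smallest islets or gently dissociated clusters. If intact architecture matters, freeze in 100 to 200 µm deep carriers and use cryo-lift-out instead.

1. Polish the flat carrier faces and coat them with 1-hexadecene. Glow-discharge 200-mesh grids, ideally reinforced with about 20 nm of extra carbon.

2. Let the islets recover overnight. Just before freezing, transfer them to medium with about 20% dextran to aid vitrification, keeping glucose at your experimental level. A live fluorescent stain makes them easier to find.

3. Place the grid film side down, fill from the bar side without bubbles, close and freeze immediately. Prepare six to ten grids and map them by cryo-fluorescence if available.

4. Apply sputtered and GIS platinum. Cut trenches with the beam perpendicular to the grid at about 7 to 15 nA, then clear underneath at 1 to 3 nA, stepping down to a milling angle near 20°. Leftover material there will obscure your tilts.

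5. Renew the GIS coat and cut a stress-relief notch, which greatly reduces breakage. Thin lamellae about 12 µm wide with decreasing currents, polishing at 30 to 50 pA to 150 to 200 nm. Expect only a few per day initially.

6. Load with the milling direction perpendicular to the tilt axis. Collect movies at about 2 Å per pixel, 2.5 to 4.5 µm underfocus and a 20 eV slit. Use dose-symmetric 3° steps to roughly ±45° around the pretilt, totalling 120 e/Å².

7. Keep frames and mdocs, template-match ribosomes and refine with Warp, RELION and M. A few thousand particles can reasonably give 15 to 25 Å, while subnanometre work usually needs ten thousand or more.

Practise on yeast first, then check one islet lamella in the TEM for crystalline ice and crushed cells before milling the rest.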